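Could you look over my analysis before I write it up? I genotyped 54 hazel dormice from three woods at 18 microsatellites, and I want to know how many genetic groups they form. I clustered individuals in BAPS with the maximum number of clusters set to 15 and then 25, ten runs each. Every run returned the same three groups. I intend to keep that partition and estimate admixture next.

Go ahead as planned. Agreement between BAPS runs can mislead when there are roughly a thousand individuals or more, because a modest maximum makes the starting partition so coarse that small, weakly differentiated groups may never be separated. You have 54 animals, so a maximum of 25 already starts the search at about two per cluster. That is a very fine division, and you have no reason to go higher. Keep the partition with the best log marginal likelihood, use it for the admixture analysis, and report your settings.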